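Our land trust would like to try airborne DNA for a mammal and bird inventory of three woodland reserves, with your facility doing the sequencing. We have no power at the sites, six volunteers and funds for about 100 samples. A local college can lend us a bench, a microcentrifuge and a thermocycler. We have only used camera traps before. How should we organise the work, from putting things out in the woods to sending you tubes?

I'd pilot battery-powered fans drawing air through filters alongside unpowered cotton gauze, and send us both for extraction and PCR, since trace DNA is easily contaminated on a shared bench.

- Mount dry sterile cotton gauze, about 7.5 cm square, on clean steel rings hung from branches. Stickier isn't better: paraffin gauze tends to yield fewer species, and adhesive PCR seals can give off-target PCR products.
- Build each fan sampler with a 12 V computer fan, a fine ventilation filter (F8 or similar) and a rain hood. A 0.2 A fan needs about 10 Ah for 48 hours, so allow a 20 Ah battery.
- Pilot first, with four samples of each type and two blanks, and wait for our results. Gauze is cheaper and easier, though less proven, so choose it if it finds enough wild species or batteries are impractical.
- Then sample six points per reserve on four occasions, with two volunteers per reserve sharing six samplers in rotation. Those 72 samples and 12 field blanks leave about six for lab controls.
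- Leave samplers out for 48 hours, about 1.5 m high, at least 200 m apart and away from paths.
- Wear masks and fresh gloves, and clean holders with bleach, then water. Handle blanks identically, but pack them away immediately.
- Fold filters or gauze inward into sterile, labelled tubes, keep them cold and freeze the same day. Agree shipping and bird and mammal markers with us beforehand. Specify DNeasy Blood & Tissue extraction for gauze, since other kits can recover far fewer species.

Use the college bench to assemble kits, away from any PCR work. Keep your cameras running too, because each method finds species the other misses.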